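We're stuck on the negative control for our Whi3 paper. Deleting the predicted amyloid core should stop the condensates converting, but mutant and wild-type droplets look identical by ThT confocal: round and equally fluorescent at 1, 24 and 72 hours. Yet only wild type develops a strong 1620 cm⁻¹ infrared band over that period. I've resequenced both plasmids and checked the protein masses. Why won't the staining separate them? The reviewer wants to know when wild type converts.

ThT is most likely reporting the droplets themselves. It partitions into condensates and brightens without amyloid, probably because their interior is viscous. Droplets can then stay round and look equally bright while the sample forms fibrils. Your infrared data suggest the mutant control works. Check that the images aren't saturated or autoscaled, since either could hide a difference.

For the reviewer, follow both proteins' bulk ThT fluorescence in a plate reader from mixing to plateau, and report the half-time of the rise. Wild type can rise even when its droplets look unchanged, while the mutant should stay flat.

If neither rises, the fibrils may bind ThT poorly, so time conversion by infrared. Measure both proteins at about 1, 6, 12, 24, 48 and 72 hours in triplicate, plot the 1620 cm⁻¹ band as a fraction of amide I area, and report the half-time. Your existing spectra may already bracket it.

Since neither signal proves fibrils, confirm them by electron microscopy of fresh and aged samples. If infrared time is scarce, follow the fraction that resists a salt concentration sufficient to dissolve fresh droplets.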